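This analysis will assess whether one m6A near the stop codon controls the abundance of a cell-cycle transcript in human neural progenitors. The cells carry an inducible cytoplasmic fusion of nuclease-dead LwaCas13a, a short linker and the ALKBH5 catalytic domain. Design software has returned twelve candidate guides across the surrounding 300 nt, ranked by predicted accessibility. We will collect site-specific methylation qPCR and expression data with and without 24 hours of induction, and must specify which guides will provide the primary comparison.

Data of this kind arise when a guide anchors the demethylase on the RNA and methyl loss allows more product to form in SELECT, an elongation and ligation assay. This fusion appears to act essentially within the guide's footprint, although ALKBH5 itself favours unpaired RNA. A highly ranked guide just outside the site may therefore edit nothing, and averaging all candidates could conceal a real effect.

Only spacers complementary to a unique 28-nt window containing the methylated adenosine will qualify for the primary comparison. We will test −14 to +13 and two shifted windows, designing them ourselves if necessary. Offsets from other Cas13 systems will not be used. Flanking guides will be analysed separately as probable negatives, which also tests a boundary that remains thinly documented.

Guides will be ranked by 2^(−ΔΔCt), referenced to an unmethylated position in the transcript and to uninduced cultures, with higher values meaning less methylation. Expression with the best guide will be compared against non-targeting and same-guide H204A inactive controls to separate demethylation from occupancy.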